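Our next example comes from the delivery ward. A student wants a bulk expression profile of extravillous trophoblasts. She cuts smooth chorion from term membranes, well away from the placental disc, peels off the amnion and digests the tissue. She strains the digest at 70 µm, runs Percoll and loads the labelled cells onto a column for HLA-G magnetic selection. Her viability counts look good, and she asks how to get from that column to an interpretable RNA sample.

Before you answer her, think about when an HLA-G eluate needs extra work. First-trimester villi are covered in syncytiotrophoblast, and digestion breaks that layer into fragments with many nuclei. Those fragments stain faintly for HLA-G and can come off the column with the cells you want, bringing a great deal of RNA. With that tissue, you would inspect the eluate and separate the two by size.

Now look at what she cut. It was smooth chorion, far from the disc. At term, its trophoblast forms a layer of mononucleated cells, and its old villi have regressed and lost their syncytial covering. The source of those fragments is missing from her starting material, so she can follow the ordinary procedure.

First, she washes the column to clear unbound cells, takes it off the magnet and elutes in about 1 mL of cold buffer. The tube goes on ice. Second, she counts the cells and saves a little of the suspension to confirm HLA-G enrichment, as she would after any selection. Third, she spins the remainder at 300 × g for five minutes at 4°C. She resuspends it in 1 mL of cold PBS, repeats the spin and draws off the liquid. Fourth, she lyses the whole pellet straight away and extracts the RNA.

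When the reads arrive, she should find plenty of HLA-G. She should also look at VIM for stromal cells, CD68 for macrophages and HBB for erythroid cells, because membranes come with connective tissue, attached decidua and blood.

Would hand-picking or a fine mesh make her result safer? Picking would delay lysis, and a fine mesh could discard her largest trophoblasts, all to remove something her tissue does not supply. Tell her to go ahead with the full bound fraction.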